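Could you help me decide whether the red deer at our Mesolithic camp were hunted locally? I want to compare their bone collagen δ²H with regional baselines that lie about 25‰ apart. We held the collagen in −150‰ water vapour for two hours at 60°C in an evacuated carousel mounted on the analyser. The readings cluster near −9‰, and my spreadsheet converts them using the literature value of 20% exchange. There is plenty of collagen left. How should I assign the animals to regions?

Fix the conversion first, because it could move your deer a whole region. Collagen equilibrated online under your conditions typically exchanges about 6% of its hydrogen, roughly 5–10%. The literature's 17–25% is mostly from offline work, where re-adsorbed moisture may inflate it. Ignoring fractionation, your −9‰ becomes 0‰ with a 6% fraction but +26‰ with 20%. Even a compromise of 10% gives about +7‰.

Results differ among laboratories, so measure your own fractions. Run two fresh aliquots per deer, alongside standards, with your present water and one near +900‰. Expect them to end up about 60–65‰ apart. State your fractionation factor α, then calculate:

f = (δheavy aliquot − δlight aliquot) / [α(δheavy water − δlight water)]

δexchangeable = α(δwater + 1000) − 1000

δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f)

Next, find out how the baseline samples were equilibrated and whether their fractions were measured or assumed. Assign origins only against baselines that prove comparable, since a correction offset can look just like geography.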